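A transcript assembly stuffed with duplicates can score handsomely under RSEM-EVAL, which mainly rewards recovering as much of an organism's RNA as possible. TransRate prefers lean, accurate assemblies and ranks the same candidates almost backwards. Picking the score largely picks the winner.

Researchers matching neural network layers to auditory brain regions can get the same best layer in separate groups of listeners, then a different one on changing the metric, because only one metric reweights the network's features. In both fields, a verdict that is secure under one test may fail another.

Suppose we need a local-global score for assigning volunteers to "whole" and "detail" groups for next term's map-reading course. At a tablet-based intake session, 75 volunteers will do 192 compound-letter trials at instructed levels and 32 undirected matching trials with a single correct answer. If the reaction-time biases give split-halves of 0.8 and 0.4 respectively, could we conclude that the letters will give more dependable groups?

The ranking would rest on one criterion applied on one occasion, and uncertainty from anything left unchanged goes uncounted. Our tasks are the competing assemblies, and agreeing halves resemble agreeing listener groups. Letter-based labels would look firm, yet many would change by next term. Unlike those cases, ours cannot be checked by rescoring, because the other criterion needs new data.

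Retest can overturn a split-half ranking. Directed bias retests around 0.3–0.4, probably because both halves share a temporary state. Matching can retest near 0.7, including by reaction time, although that is less well established.

1. Prefer matching provisionally, mixing 32 free-choice trials with the 32 single-match trials.
2. Do not read its split-half as a ceiling. Here 0.4 corrects to 0.57, with an interval of roughly 0.3–0.75.
3. Hold a second session, and bootstrap volunteers for both correlations.
4. Assign groups using the score that holds up across sessions.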